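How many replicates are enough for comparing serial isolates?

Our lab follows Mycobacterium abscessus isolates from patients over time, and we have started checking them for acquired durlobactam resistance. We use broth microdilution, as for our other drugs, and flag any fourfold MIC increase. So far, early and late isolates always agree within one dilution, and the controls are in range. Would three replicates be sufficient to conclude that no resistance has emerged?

Concluding "no resistance emerged" could misclassify highly resistant isolates as unchanged. With durlobactam, losing the penicillin-binding protein PonA1 can push the agar MIC up more than sixteenfold while broth barely registers one doubling. Other resistant mutants can hide the same way. Extra replicates only measure that small shift more precisely, and lowering your cutoff to twofold would flag ordinary noise.

Put the effort into agar dilution. Pour 7H10 into 48-well plates, covering 1 to at least 128 mg/L in twofold steps, and leave some wells drug-free. Apply 15 µL spots of early, late and reference cultures, each at OD600 0.05. Give them five days at 37 °C, then find the lowest concentration with no visible growth. Apply your fourfold rule to late MIC divided by early MIC, confirm it on another day, and sequence shifted pairs for relatedness and ponA1 changes.

The reason for the gap is unknown. The evidence is limited to one strain background and 7H9 broth, so compare both formats on your own isolates. None of this calls for dropping broth for your other drugs.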